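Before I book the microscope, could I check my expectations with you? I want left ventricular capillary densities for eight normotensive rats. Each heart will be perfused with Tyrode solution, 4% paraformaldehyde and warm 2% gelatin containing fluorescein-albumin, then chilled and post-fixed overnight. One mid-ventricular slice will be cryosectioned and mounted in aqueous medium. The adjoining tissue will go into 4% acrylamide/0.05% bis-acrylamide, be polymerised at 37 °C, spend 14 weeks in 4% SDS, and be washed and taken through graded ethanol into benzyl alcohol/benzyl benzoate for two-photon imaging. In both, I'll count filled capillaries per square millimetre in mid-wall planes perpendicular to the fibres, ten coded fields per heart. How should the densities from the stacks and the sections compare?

The same capillaries are being counted in both preparations, but a square millimetre may not represent the same amount of original myocardium. Your aqueous cryosections should stay fairly near their fixed dimensions. The cleared tissue will probably swell in SDS, then contract in ethanol and remain dehydrated in benzyl alcohol/benzyl benzoate.

Could the swelling and shrinkage cancel? That is unlikely, because the swelling is largely water uptake, which ethanol reverses. A loose 4% polyacrylamide gel collapses in ethanol, and delipidated tissue offers little support. Only fixation and filling effects are shared between your preparations. Density varies with the inverse square of linear size, so even 10% shrinkage across the fibres adds 23%. A plausible 15–30%, as a rough estimate, gives about 1.4 to 2 times the density.

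Fluorescein could also fade or leach over 14 weeks, lowering counts. However, fixed albumin-gelatin should largely stay put, and capillaries would have to disappear altogether to offset the crowding.

I would expect systematically higher densities in the stacks, with narrower capillaries. Measure each block's cross-fibre area after fixation and again in the clearing medium, then multiply stack density by final area over initial area. Capillaries per myocyte would provide a shrinkage-independent check if you can label cell outlines.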